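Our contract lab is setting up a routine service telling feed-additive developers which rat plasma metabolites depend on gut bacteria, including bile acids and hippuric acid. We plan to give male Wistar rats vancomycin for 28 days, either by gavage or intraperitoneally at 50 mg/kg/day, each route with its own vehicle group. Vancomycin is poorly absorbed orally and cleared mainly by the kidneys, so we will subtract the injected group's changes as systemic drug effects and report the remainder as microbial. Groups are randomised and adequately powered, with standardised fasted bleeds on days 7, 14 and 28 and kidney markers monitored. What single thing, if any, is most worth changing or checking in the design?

The subtraction treats injection as a way of exposing the rat without exposing its gut bacteria. It also assumes that the systemic effects of the injected drug are present, at similar size, in the gavaged animals. Randomisation, route-matched vehicles and standardised fasted bleeds deal with allocation, handling and feeding effects, but establish neither assumption.

Poor oral absorption describes movement from gut to blood and says little about the reverse. Likewise, mainly renal clearance is enough for setting a therapeutic dose, but leaves room for a minor biliary or intestinal route. A 300 g rat receives 15 mg daily. If, for illustration, 1% reached roughly 10 g of gut contents, the concentration would be around 15 µg/g, above the few µg/ml that inhibit many Gram-positive bacteria. The true fraction is uncertain, but a small one could suffice over 28 days, and an occasional injection into the caecum would add to it. Susceptible organisms include those that 7α-dehydroxylate bile acids and some that generate hippurate precursors. Both routes could therefore shift these metabolites through the microbiota, and subtraction would erase the very effects being sought.

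The second assumption fares worse. At equal doses, injection produces far higher plasma exposure than gavage. Any resulting renal impairment could raise hippurate, which is cleared by tubular secretion, and subtracting that rise would exaggerate or create an apparent microbial decrease. Kidney markers would flag substantial injury, but cannot make the exposures equivalent. Even an untouched microbiota in the injected rats would leave this mismatch, while poor absorption already makes direct systemic effects in the gavaged rats unlikely to be large.

The change most worth making is to drop the subtraction, because it risks both hiding and inventing microbial dependence. Gavage against its own vehicle should be the primary comparison, with plasma vancomycin measured to confirm low exposure. If the injected arm is retained, it should count as evidence of direct drug effects only after faecal profiling shows that its microbiota was spared.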